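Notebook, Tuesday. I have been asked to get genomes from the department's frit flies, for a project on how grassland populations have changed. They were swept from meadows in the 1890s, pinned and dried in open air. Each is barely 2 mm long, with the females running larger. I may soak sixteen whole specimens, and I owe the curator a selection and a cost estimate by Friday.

My instinct says to take the biggest, but preservation probably matters more than bulk. Larger flies may spoil for longer while drying, and in Drosophila even a 1 mg male this old can give a good genome.

So I will request males wherever possible and keep my reserve mostly for females. With ten males and six females, I would budget for 10 × 0.1 + 6 × (1/3 to 1/2), or three to four weak libraries.

Results elsewhere are mixed, and this is another species. I will compare shallow libraries by sex within each collection before spending that reserve.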